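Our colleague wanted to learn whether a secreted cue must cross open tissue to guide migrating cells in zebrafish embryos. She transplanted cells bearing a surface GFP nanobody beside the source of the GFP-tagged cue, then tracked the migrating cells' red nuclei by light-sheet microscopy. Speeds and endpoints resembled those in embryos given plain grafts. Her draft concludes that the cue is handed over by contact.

The usual approach trusts a nanobody graft because the tag matches, but matching does not guarantee capture. Such traps work for zebrafish FGF8a yet fail for worm EGL-17, so her tracks may reflect an untouched supply. She should image the cue on the graft. If none collects, she should graft cells expressing the cue's own receptor isoform, checking that they accumulate it and remain healthy. She should then compare uptake in migrating cells at equal stages and distances from the source. Receptor sinks deplete only partly, so even a working graft may leave many tracks normal.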